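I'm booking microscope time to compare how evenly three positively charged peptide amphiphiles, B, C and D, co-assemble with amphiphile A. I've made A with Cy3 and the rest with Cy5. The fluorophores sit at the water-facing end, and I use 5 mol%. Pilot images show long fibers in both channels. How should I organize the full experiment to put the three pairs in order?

Above all, prepare every pair a second way, with Cy5 on A and Cy3 on its partner. Despite your modest loading and distant attachment site, this can change the center and shape of the cross-correlation distribution. With your present set alone, you cannot distinguish a better partner from a different response to labeling.

Bring all six samples to the point where adding base no longer changes circular dichroism near 220 nm. Score individual fibers by normalized cross-correlation at zero shift, and examine the two sets side by side. Should their orders disagree, or the labeling effect rival the differences between pairs, leave microscopy out of the ranking.

Book spectrometer time for unlabeled samples either way. In a composition series at fixed total concentration, ellipticity that departs reproducibly from the weighted average of the pure fibers suggests mixing. So do converging deuteration curves for the two monomers, measured by mass spectrometry after 100-fold dilution into D2O alongside pure controls. That requires intact fibers and resolvable masses. Report the qualitative order supported by both techniques.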